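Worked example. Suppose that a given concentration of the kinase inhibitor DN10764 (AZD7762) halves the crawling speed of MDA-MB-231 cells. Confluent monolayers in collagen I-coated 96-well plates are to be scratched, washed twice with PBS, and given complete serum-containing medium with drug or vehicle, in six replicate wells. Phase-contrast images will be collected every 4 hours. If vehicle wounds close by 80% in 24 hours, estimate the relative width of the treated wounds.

Phase-contrast imaging records the cell-free gap, which shrinks through crawling, spreading and the addition of new cells. If the edges advance steadily, halving their speed reduces closure from 80% to 40% in 24 hours. The vehicle wounds remain open, so the comparison has not reached a ceiling.

Division could contribute because serum is present, and AZD7762 inhibits checkpoint kinases and may slow growth. However, MDA-MB-231 cells are highly motile, take roughly a day or more to double, and mostly divide behind the edge. Suppose, as a rough allowance, that division supplies a fifth of vehicle closure. Stopping it completely without affecting crawling would leave a gap of 36% of the starting width. Stopping it while also halving crawling would leave 68%, compared with the simple estimate of 60%. Growth arrest alone would therefore have to account for half of all closure to imitate the stated effect, which is unlikely over this interval. Extensive cell death could widen the gap further, but would show as rounding and detachment in the images.

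The treated wounds should retain about 60% of their initial width, against 20% for vehicle, making them roughly three times as wide at 24 hours, or slightly more if division also slows.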